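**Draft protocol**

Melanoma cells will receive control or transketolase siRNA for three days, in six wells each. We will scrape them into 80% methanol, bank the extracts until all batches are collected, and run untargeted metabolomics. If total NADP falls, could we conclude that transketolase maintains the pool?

**Comments**

Banking leaves fragile molecules time to react, so what is missing may have vanished after it was made. Secreted ACE2 enzyme similarly loses its purification tag during culture, probably by self-digestion, mimicking poor production. Your cofactors probably degrade and interconvert, and unequal losses could disguise a rise as a fall, or the reverse.

Untargeted profiling can misreport the direction despite matched controls, so confirm it first:

1. Check pentose phosphate intermediates and NADP precursors for disagreement.
2. Extract five fresh wells per group in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid.
3. After three minutes on ice, neutralise with about 9 µL of 15% ammonium bicarbonate per 100 µL.
4. Quantify both forms that day by targeted LC-MS, verifying spike recovery in each group.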